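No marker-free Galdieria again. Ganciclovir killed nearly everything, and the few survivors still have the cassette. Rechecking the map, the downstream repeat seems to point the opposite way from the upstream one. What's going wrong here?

The reversed repeat is very likely the problem. Recombination between direct repeats excises the DNA between them, whereas recombination between inverted repeats just flips it. HSVtk stays in place, so ganciclovir kills almost everything. Your survivors probably have an inactivated HSVtk or escaped the drug.

First confirm the orientation by sequencing across both repeats in the donor plasmid or your transformant, in case the map is simply misannotated. Compare the actual sequences, which should read the same way on the same strand.

If they are inverted, more screening won't help, so I would rebuild:

- Flip the downstream repeat, aiming for a few hundred base pairs of identical sequence on each side. Both markers must lie between the repeats, and anything you want to keep must lie outside.
- Transform the original haploid parent, isolate single clones, and check both integration junctions.
- Grow two or three independent clones without positive selection for a week or two, so that excision products can accumulate.
- Apply ganciclovir at a dose that kills the marked line but spares the parent, then isolate clones again.

If the repeats turn out to be direct, check that the positive selection drug was left out before and during counterselection, since it would kill the cells you want. Then run a ganciclovir dilution series on the marker-free parent. If that also dies at your working dose, lower it.

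If the existing line is hard to remake, you could instead transform it with a marker-free donor joining the two flanks, allow recovery, and select with ganciclovir. Expect some background from HSVtk mutants.

Confirm final clones with a PCR using primers outside the homology arms, plus one inside the cassette, because the short excised product can dominate in a mixed culture. Running the flanking PCR on the bulk culture before cloning is also a cheap way to see whether excision is happening.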